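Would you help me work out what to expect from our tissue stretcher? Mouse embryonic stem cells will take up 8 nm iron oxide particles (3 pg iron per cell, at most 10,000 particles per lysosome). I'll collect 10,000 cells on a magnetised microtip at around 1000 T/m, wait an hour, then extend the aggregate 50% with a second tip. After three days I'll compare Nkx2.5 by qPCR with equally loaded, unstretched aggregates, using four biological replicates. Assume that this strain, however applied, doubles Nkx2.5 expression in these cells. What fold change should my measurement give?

Both groups carry the same iron load and undergo the same magnetic assembly, so effects of labelling and aggregation should largely cancel. What does not automatically cancel is the second tip, which changes the forces inside the cells as well as stretching the tissue. It could conceivably drag or cluster the loaded lysosomes and so affect differentiation independently of strain.

The dragging force can be estimated roughly. An 8 nm iron oxide particle has a saturated moment of about 10⁻¹⁹ A·m², so it feels about 10⁻¹⁶ N at 1000 T/m. A lysosome holding the maximum of 10,000 particles therefore feels about 1 pN. That is less than the several piconewtons a single kinesin can exert, and wholesale displacement against motors and the cytoskeleton would need considerably more. The total per cell is roughly 0.2 to 0.3 nN, shared among hundreds of lysosomes or more. Summed over many cells, this can hold and deform the aggregate while remaining gentle on each organelle.

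Attraction between magnetised lysosomes could reach several piconewtons when heavily loaded ones almost touch, so some short chains are possible. However, this force falls with the fourth power of separation, to below roughly a piconewton at one micrometre. Such local clustering would also occur in controls held on the first tip. The second tip mainly adds exposure at the opposite face, and cell division reduces the load per cell over the three days. To distort bulk qPCR appreciably, that small additional disturbance would need to cause a large Nkx2.5 response in a minority of cells, which is unlikely.

Given the assumed response to strain, the measurement should show about a twofold increase in Nkx2.5 over the equally loaded, unstretched aggregates, corresponding to a ΔΔCt of about −1.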